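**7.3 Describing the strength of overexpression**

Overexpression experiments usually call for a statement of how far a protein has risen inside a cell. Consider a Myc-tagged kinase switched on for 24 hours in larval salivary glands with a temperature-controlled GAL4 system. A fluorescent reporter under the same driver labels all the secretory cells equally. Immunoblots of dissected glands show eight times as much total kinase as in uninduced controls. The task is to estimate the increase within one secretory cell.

Begin by immunostaining the kinase's tag in matched induced and uninduced glands. The reporter cannot substitute, because cells may make or degrade the two proteins differently, and a lysate conceals which cells contributed. Use a nuclear counterstain to include unlabelled cells. A shared rise justifies applying the bulk ratio, B, to each cell. Otherwise, measure the proportion f above a control-derived threshold. For similar cells, with nonresponders unchanged, responders average 1 + (B − 1)/f times baseline, or 22-fold here if a third respond. How often expression splits this way is unknown, so each construct needs checking.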